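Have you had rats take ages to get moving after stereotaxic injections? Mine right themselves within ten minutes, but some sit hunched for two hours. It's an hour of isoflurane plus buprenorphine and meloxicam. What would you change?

I'd look at cold and the buprenorphine first, since either can leave rats subdued for hours. Righting within ten minutes suggests the isoflurane is clearing normally, but temperature control recovers more slowly. Check the slow ones for cold and pain before changing the dose.

- Cold is likely if rectal temperature is below about 36.5°C. Hold 37°C with a feedback pad, then keep the recovery cage half over a 37°C mat for about six hours. Even rats kept warm during surgery can lose 2 to 3°C within an hour of waking in an unwarmed cage.
- Opioid sedation is likely if the rat is warm and drowsy with a relaxed face. If you give 0.05 mg/kg, ask your vet about 0.01 to 0.02 mg/kg, keeping meloxicam at 1 to 2 mg/kg.
- Pain shows as narrowed eyes, flattened cheeks and raised fur. Give analgesics 30 minutes before incision, add local bupivacaine at up to 2 mg/kg, and use blunt ear bars.
- Dehydration can contribute, so give 10 mL/kg of warm saline subcutaneously.

Next session, keep isoflurane around 1.5 to 2% as reflexes allow, and record temperature and grimace score every 30 minutes from waking. If warm, comfortable rats still lag, lower the buprenorphine. Check their mouths for bedding too, as it can cause pica.

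Call the vet for labored breathing, circling, seizures, or hunching that worsens or persists beyond a few hours.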